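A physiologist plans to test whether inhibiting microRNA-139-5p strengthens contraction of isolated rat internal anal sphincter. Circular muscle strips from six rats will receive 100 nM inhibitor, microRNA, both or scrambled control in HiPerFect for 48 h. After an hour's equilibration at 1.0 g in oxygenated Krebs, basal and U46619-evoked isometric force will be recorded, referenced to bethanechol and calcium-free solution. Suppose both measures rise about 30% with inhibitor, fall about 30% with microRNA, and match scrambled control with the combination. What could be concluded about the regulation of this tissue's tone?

My first question is whether the reference stays still. Bethanechol is applied to the same transfected strips, and muscarinic contraction shares machinery, including Rho kinase, with basal tone and the U46619 response. If the microRNA weakens all three, normalising will cancel part of the real effect. To create this pattern from the denominator alone, the bethanechol response would have to fall about 23% with inhibitor and rise about 43% with microRNA while both other measures stayed unchanged. I find that much less plausible than some compression of a real effect, and the raw forces will show which occurred. The calcium-free baseline removes passive tension, which should be similar at a common preload.

Then I ask what else separates treated strips from controls. Two days in culture with HiPerFect may reduce contractility, but the scrambled strips share that exposure. Nonspecific toxicity would also struggle to explain opposite changes with inhibitor and microRNA.

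The combination does differ, since it may contain 200 nM oligonucleotide. However, a loading artefact would have to land force on the control value by coincidence. Mutual neutralisation is simpler. Because the inhibitor can bind the added microRNA directly, I read this arm as evidence that the reagents oppose each other, without it identifying any downstream target.

I would conclude that microRNA-139-5p restrains both basal tone and thromboxane-receptor-evoked contraction in cultured rat internal anal sphincter. The inhibitor result indicates that the endogenous microRNA already acts as a brake, while the added microRNA shows that the brake is not fully applied. The 30% changes are relative to the bethanechol reference and may understate the changes in absolute force. Attributing them to RhoA/Rho kinase would need target measurements, and extending them to continence would need work in living animals.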